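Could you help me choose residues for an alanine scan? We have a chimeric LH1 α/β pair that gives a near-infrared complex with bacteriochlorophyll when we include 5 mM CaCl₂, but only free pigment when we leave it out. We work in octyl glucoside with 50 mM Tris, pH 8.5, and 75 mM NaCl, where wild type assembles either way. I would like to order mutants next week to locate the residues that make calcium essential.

Before ordering, check that calcium really is essential. Your ionic strength is about 0.09 M, and even 0.06 M can hide a fragile chimera's calcium-free assembly. Wild type tolerates salt, so its success proves little here. Remove the NaCl, leaving about 0.015 M, and repeat with and without calcium. Avoid 50 mM phosphate, which raises ionic strength further and precipitates calcium. If calcium-free complex appears, design your scan around how much calcium improves each mutant's yield. Evidence for this salt sensitivity is limited, so add NaCl back gradually to check your pair.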